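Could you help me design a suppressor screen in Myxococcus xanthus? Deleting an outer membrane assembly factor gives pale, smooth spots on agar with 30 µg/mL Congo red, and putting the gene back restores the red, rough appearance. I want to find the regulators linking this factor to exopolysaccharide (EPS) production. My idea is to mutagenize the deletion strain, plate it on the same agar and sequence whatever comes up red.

First establish that there is an EPS defect to suppress. This dose of Congo red can inhibit envelope mutants, leaving less material to stain, and complementation restores dye resistance too. Your screen might simply select resistant cells.

Plate triplicate dilutions of the parent, deletion and complemented strains with and without dye, and compare their ratios of colony-forming units per mL (with divided by without). Stain separately with calcofluor white and trypan blue, including an EPS-negative control. Proceed if both stains are weak despite comparable growth, using a tolerated dye. Reduced survival with normal staining means you should rethink the screen.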